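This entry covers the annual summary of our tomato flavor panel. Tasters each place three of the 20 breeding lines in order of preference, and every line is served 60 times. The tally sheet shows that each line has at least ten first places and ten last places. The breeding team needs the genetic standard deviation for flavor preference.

1. Read the tallies. Large genetic spread (around twice the residual standard deviation or more) with few replicates produces near-constant winners and losers, whose tiny weights cause underestimation. Every line here wins and loses often, so proceed normally.
2. Fit a Thurstonian model with residual variance one, which sets the scale.
3. Compute quasi-variances q, so that weights barely depend on the reference line.
4. Fit random line effects to the means by REML, weighting by 1/q to reflect precision.
5. Report the square root of the line variance unadjusted, because both tails contributed.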